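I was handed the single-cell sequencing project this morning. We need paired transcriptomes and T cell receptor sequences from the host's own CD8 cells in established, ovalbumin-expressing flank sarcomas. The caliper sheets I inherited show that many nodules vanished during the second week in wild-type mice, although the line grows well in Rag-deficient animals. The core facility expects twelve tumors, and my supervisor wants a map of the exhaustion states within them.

My first thought is a bigger inoculum, but that would face the same early CD8 attack. I should lift that pressure briefly, with 200 µg of clone 2.43 anti-CD8 intraperitoneally on implantation day and no further doses.

Will I have anything left to sequence? I should have plenty. The antibody fades while the tumor presumably keeps supplying antigen, so by about three weeks I can expect a rich CD8 infiltrate with exhaustion markers, potentially in every animal.

I will bleed within a few days and then weekly, staining with an antibody that 2.43 does not block, and confirm the booking once counts return.

The approach rests on one pancreatic model, so I need a pilot against isotype control for take, growth and infiltration. I also cannot assume a normal receptor repertoire, so I will sequence any undepleted tumors that grow.

If we add therapy, I will need identically treated undepleted mice and CD103 staining of tumor-specific cells. Briefly blocking the implantation response can prevent cures by radiation plus anti-CTLA4, although starting that pair three weeks after anti-CD8 remains untested.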